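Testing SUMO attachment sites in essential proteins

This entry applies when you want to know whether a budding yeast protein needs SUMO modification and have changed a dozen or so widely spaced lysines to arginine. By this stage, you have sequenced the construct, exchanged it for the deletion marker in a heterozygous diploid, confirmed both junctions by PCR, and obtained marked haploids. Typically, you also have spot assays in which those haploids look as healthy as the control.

Do not interpret the spots until you know which arginines the haploids carry.

1. Amplify and sequence the complete gene from haploid genomic DNA, covering several independent transformants. This is the decisive check. The diploid's wild-type chromosome can restore lysines through recombination or repair while the marker still lands correctly, and a single restored lysine may accept SUMO. Loss rates are poorly known, so read every site, particularly those near fragment ends or distant from the marker. Mixed peaks point to an extra wild-type copy.
2. Score tetrads for four viable spores and 2:2 marker segregation. If the marked spores die, sequence the integrated copy in the diploid. That transformant may hold the full allele, whereas healthier ones may have lost critical changes.
3. Record the genotype you observed. A lysine that came back has not been tested, and its return is not evidence that the cell needs it.
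4. When lysines return repeatedly, clone the whole allele with its native promoter into a centromeric vector, because this removes the need for integration. Transform the deletion diploid, sporulate, keep haploids with both deletion and plasmid, and verify the sequence again. Build a wild-type control on the identical vector, since plasmid copy number varies.
5. Measure the remaining modification in at least three independent samples, prepared under denaturing conditions to preserve SUMO conjugates. Divide shifted signal by the protein's total immunoblot signal, then divide by the wild-type value on that gel. Treat this as a proxy, because other modifications also shift bands.
6. Assay localization, pathway kinetics, and strains lacking parallel pathways, because spot growth can conceal modest defects.
7. Limit your conclusion to the confirmed lysines and the conditions tested, since SUMO may attach elsewhere.

Partial incorporation should be less of a concern when substitutions are tightly clustered or the recipient has no wild-type template.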